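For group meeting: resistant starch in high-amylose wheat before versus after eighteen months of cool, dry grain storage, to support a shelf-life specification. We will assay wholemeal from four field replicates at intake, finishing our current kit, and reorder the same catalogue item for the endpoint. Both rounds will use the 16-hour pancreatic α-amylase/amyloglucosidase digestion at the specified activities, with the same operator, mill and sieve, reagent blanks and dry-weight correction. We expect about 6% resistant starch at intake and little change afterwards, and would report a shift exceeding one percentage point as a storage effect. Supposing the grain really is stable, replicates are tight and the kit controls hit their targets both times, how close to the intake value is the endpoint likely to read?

If the grain is stable, any difference has to come from sampling or measurement. Tight field replicates make sampling error small, dry-weight correction handles moisture, and the same operator, mill and sieve should keep particle size comparable. Blanks remove reagent background.

What does change is the kit. The same catalogue item eighteen months later will probably contain different enzyme lots. That matters because resistant starch is defined by what survives the digestion. Matching the specified activities matches performance on a test substrate, but pancreatic α-amylase is a crude preparation, and lots can still differ in their attack on intact granules and in side activities such as proteases, which expose starch embedded in protein.

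Would the kit controls reveal that? They would catch a gross failure, but they are different materials from your wholemeal. A control with a sharply defined resistant fraction can hit its target with either lot, whereas high-amylose wheat may still be digesting at 16 hours and be much more sensitive. If your wholemeal is about 60% starch, 6% resistant starch means that 90% of the starch is digested. Moving that to 92% gives a reading of 4.8%, which already crosses your threshold. All four replicates would move together, so they would still look tight.

The endpoint might therefore read close to 6%, but you cannot count on it falling within one point. A shift of a point or more in either direction is credible with unchanged grain, and your information doesn't support a narrower estimate. Since the old kit will be gone, you could not distinguish that shift from storage, and saving some would introduce enzyme ageing instead.

At intake, seal a portion of dry whole grain from each replicate and freeze it, ideally at −80 °C, where change should be negligible. At eighteen months, warm those portions unopened, then mill and assay them alongside the stored grain with the new kit. Apply your one-point criterion to that paired difference.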